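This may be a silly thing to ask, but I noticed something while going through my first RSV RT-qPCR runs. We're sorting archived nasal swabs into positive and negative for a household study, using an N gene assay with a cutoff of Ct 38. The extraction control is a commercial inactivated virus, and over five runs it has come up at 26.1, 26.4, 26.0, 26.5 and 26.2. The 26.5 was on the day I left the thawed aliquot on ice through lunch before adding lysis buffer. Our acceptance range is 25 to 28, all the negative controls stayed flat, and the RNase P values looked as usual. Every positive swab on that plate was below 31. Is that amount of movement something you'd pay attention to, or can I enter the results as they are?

You can enter the results as they are. Your five values average about 26.2, with a standard deviation of about 0.2 cycles and a total spread of 0.5. That is good reproducibility for a control that goes through both extraction and amplification, and it is the sort of movement that ordinary pipetting and recovery differences produce.

The lunch on ice doesn't worry me either. The 26.5 is only 0.1 above your next highest value, which came from a normally handled aliquot, so there's no sign that the wait did anything. Everything else about that plate supports accepting it:

- The extraction control was comfortably inside your range of 25 to 28.
- The negative controls stayed flat, so there's no evidence of contamination.
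- RNase P looked as usual, so the swabs themselves extracted and amplified normally.
- Every positive was at least seven cycles clear of the cutoff, so a shift of a few tenths couldn't change those calls.

There's no need to repeat the extraction or adjust any Ct values. For future runs, I'd just plot the control Ct by date, note reagent lot changes, and keep the analysis threshold consistent. What would get my attention is a value outside the acceptance range, a sustained step of a cycle or more after a new lot, or a steady climb over six or seven runs. Nothing in these five looks like that.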